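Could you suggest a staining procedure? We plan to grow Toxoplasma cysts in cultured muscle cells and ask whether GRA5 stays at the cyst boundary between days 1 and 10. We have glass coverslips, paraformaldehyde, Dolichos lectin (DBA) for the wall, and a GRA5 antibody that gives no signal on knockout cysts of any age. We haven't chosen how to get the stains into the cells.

Most people would ask first about antibody specificity, but your knockout answers that. I would think about the fact that you must open up a structure in order to see what is attached to it. Any such preparation can dislodge loosely held parts, which then seem never to have been there. Protein chemists meet this when a cross-linked complex stays whole in solution but splits on the gel used to inspect it, possibly because the chemical treatment has weakened a contact.

Your disruptive step will be detergent, and your vulnerable part is GRA5. If old cysts give it up more readily than young ones, identical staining will produce a convincing but false migration. That is what happens in fibroblasts, where even 0.01% saponin, left in the buffers, strips mature cysts. Muscle cells may differ, so pilot days 1 and 10.

Fix in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine. For GRA5, give 0.01% saponin for 10 minutes, wash, and use detergent-free buffers thereafter. In fibroblasts this leaves day 1 to 3 walls invisible to DBA, so prepare two companion coverslips at each age. Keep one in 0.01% saponin throughout for walls at days 2 and 3, and the other in 0.2% Triton X-100 for day 1. Judge the GRA5 rim from the pulsed coverslip.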